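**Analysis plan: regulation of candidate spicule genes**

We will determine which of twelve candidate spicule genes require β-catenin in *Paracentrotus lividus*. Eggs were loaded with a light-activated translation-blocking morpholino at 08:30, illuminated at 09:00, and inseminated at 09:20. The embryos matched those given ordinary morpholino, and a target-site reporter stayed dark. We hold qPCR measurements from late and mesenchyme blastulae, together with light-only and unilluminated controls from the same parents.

Unchanged expression would be ambiguous had translation continued past fertilization, because about 20 minutes of β-catenin production can activate this species' skeletogenic genes even in embryos that end up animalized. Our morpholino was active before insemination, so that concern does not arise.

We will therefore use the standard comparison. We will normalize to stable reference genes, calculate 2^(−ΔΔCt) against light-only siblings, and check unilluminated controls for leakage. Genes consistently reduced more than twofold will be called dependent. The remainder will be reported as showing no requirement at that threshold.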